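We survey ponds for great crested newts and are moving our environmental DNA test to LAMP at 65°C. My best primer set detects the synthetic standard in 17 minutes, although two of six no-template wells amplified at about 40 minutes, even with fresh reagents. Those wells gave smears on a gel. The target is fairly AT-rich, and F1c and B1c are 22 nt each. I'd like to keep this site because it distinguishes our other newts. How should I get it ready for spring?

Try shorter stems before giving up the site. Smears suggest primer-derived products, to which FIP and BIP can contribute. Redesigning to the usual stem Tm of 65°C keeps those primers long, whereas shorter ones may interact less and still fold back well enough to amplify.

Make four pairs, removing 5′ bases from F1c and B1c together. Aim for nearest-neighbor Tm values, for the stems alone, near 57, 52, 47 and 40°C. That normally means about 17, 15-16, 14 and 12 nt, but your AT-rich sequence may need extra bases. Keep everything else fixed, and screen the full oligos carefully for dimers.

Give each pair 90 minutes with replicate standards and no-template wells. Background does not fall steadily with length, so test them all. Rank first by the worst negative well, preferring minimal signal, then weak endpoint signal, then late amplification. Break ties by speed. If none is clean, move sites.

The lengths are only starting points, so check about 20 negatives, a dilution series in pond extract, and your other newts.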